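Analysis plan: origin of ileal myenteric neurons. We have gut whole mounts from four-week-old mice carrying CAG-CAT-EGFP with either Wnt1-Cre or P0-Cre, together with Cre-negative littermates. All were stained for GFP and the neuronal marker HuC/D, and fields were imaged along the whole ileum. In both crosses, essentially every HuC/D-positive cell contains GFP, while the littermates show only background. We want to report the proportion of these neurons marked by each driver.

Essentially every neuron is labelled, so there is no missing population to explain. Negatives are the concern: with either driver, this reporter can miss postnatal olfactory receptor neurons while marking their neighbours, although P0-Cre with ROSA26-lacZ labels some. Findings differ between laboratories, so check any negative population with another reporter, establishing recombination when Cre acts and expression in those cells at the study age. Here the signal itself demonstrates recombination and expression. We will use the existing crosses, divide double-positive cells by all HuC/D-positive cells, and report by animal and driver.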